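Dear colleague,

A failed rescue can persuade you that a bacterial small RNA never pairs with its messenger. You mutate the RNA, make the matching change in the target, and repression stays lost. Yet those bases may pair at two sites, and you have mended only one. A single edit can reach further than its designer knows, which brings me to your schedule.

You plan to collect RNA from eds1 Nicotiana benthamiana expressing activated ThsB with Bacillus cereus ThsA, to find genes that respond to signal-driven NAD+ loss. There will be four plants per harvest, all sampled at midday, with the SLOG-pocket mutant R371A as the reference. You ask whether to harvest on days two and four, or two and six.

Both schedules rest on a reference presumed to lack only one capacity. When the same component supports another, that may be lost unnoticed. Your pocket residue is like those RNA bases, sensing is the known contact, and the overlooked one is probably the domain's restraint of the NADase.

Unlike the RNA, this mutant becomes more active. It depletes NAD+ by 40 hours and kills at about five days, even without ThsB. Early comparisons would hide responsive genes, and your day-six reference would be dead. Nor is there a matching repair to make, so change the reference.

Use wild-type ThsA with the producer's catalytic-glutamate mutant, and include the inactive enzyme N112A. Don't simply pick another pocket residue: each is a possible gain-of-function allele until compared with unstimulated wild type in your leaves. Confirm the NAD+ difference at 40 hours, harvest on day two, and keep day four provided that ion leakage shows the tissue is still intact.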